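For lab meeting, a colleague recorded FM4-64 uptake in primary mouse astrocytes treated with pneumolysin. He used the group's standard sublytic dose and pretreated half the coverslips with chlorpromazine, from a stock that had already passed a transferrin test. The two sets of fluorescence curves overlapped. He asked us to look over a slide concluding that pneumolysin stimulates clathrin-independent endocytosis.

The slide should say only that chlorpromazine did not reduce uptake at this dose. "Sublytic" describes pneumolysin alone. In glia, chlorpromazine can block the response at low toxin doses yet increase cytotoxicity and stop blocking at higher ones. No general threshold is established, and toxin-free transferrin tests cannot reveal the problem.

Repeat with vehicle, each agent and both, stepping the pneumolysin down. Score propidium iodide entry while uptake is occurring. Judge inhibition where stimulation persists, permeabilization stays under roughly 5%, and chlorpromazine adds no injury. Doses where the block vanishes as damage rises cannot identify the route.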